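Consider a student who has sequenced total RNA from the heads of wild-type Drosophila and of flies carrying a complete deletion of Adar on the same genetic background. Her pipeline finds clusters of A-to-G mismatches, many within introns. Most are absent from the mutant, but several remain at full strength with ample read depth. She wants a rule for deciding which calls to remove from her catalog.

Observed mismatches combine background with editing by every enzyme present. Writing E = G/(A+G), we have approximately E(mutant) = background + surviving editing. In mammalian ADAR1 knockouts, ADAR2 can keep the last term large, necessitating a double knockout. Flies have only one Adar gene, so that term is zero, and E(wild type) − E(mutant) estimates real editing. She should therefore remove the unchanged clusters as usual. Mammalian residuals vary between reports, and any baseline deserves checking: her mutant's A-to-G clusters should be about as rare as control transitions.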